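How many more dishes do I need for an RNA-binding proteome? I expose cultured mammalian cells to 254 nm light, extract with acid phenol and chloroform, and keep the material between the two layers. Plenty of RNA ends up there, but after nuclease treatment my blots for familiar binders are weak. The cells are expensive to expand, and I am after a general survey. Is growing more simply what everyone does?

Try a different crosslinker first. Formaldehyde at 0.1% recovers much more protein than the usual 400 mJ/cm² of UV. Your RNA yield is misleading you: a transcript needs only a few attached proteins to settle at the interphase, while most of its other binders probably remain unlinked and wash away.

Give the cells 10 minutes in 0.1% formaldehyde in PBS at room temperature, followed by a 5-minute quench in 125 mM glycine. Any peroxidase proximity labeling must precede fixation to preserve its spatial specificity.

Homogenize roughly 50 million cells in 1 mL TRIzol, mix in 200 µL chloroform, and centrifuge. Take the interphase through two more separations and precipitate it with methanol.

Take up the precipitate in 100 µL of 100 mM triethylammonium bicarbonate containing 1 mM MgCl₂ and 1% SDS. Hold it at 95 °C for 20 minutes and let it cool. Digest at 37 °C with 2 µg RNase A/T1 for two hours, then overnight with a second 2 µg. Extract again, this time precipitating protein from the organic layer.

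You might expect fixation to bring down everything, but at this low dose recovery still requires RNase, and abundant non-binders such as actin and histone H3 are left behind. That is known only for a few markers in HEK293T cells. Check your line by running equal fractions of formaldehyde, UV, uncrosslinked and undigested preparations side by side, probing for those two proteins plus hnRNP C and SRSF1.

When you reach mass spectrometry, use reference lists to find the cutoff giving the largest true-positive rate minus false-positive rate. Drop glycoproteins, as they collect at the interphase independently of RNA. Do not demand large ratios over the uncrosslinked control, or you will lose real binders with RNA recognition motifs.

Save your UV for verifying key hits, since formaldehyde also catches proteins that merely sit next to a binder.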